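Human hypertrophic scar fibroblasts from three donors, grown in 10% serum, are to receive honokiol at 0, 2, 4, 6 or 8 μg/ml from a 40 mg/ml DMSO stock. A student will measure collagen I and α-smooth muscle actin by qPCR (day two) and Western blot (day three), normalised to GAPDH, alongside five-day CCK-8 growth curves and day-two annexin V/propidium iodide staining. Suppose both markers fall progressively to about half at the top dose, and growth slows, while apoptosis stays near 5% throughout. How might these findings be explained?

Collagen I reflects matrix production, and α-smooth muscle actin marks the contractile myofibroblast state. A graded fall in both, at the mRNA and protein levels, suggests that honokiol is turning down the fibrotic programme. Because the measurements are normalised to GAPDH, having fewer cells in a well would not itself produce that fall.

The solvent rises along with the drug, so it is worth asking whether DMSO could be responsible. The top dose is a 5,000-fold dilution of the stock, giving 0.02% DMSO. That is a fifth of the 0.1% routinely tolerated by cultured fibroblasts and far too little to plausibly halve these markers.

General toxicity is also a poor explanation. Apoptosis remains near 5% at every dose on day two, when the transcripts have already fallen, so the change is occurring in a largely viable population. CCK-8 reports the total metabolic activity of living cells, and a slower rise without extra death is most simply read as reduced proliferation. Weaker TGF-β/Smad signalling could account for the lower marker expression, although these assays do not identify the pathway.

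The best explanation is that honokiol, at up to about 30 μM, has a dose-dependent antifibrotic effect on these cultured scar fibroblasts. It reduces collagen I expression and myofibroblast character and slows their growth, without a detectable increase in apoptosis at day two.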